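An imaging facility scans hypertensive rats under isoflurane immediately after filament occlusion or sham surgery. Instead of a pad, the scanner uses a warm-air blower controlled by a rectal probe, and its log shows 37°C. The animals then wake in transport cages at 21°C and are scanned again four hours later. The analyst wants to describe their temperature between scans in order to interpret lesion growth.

Measure the interval itself, using scanner-compatible implants that sample every five minutes, and warm half of each cage at 37°C. The reason follows from how the log arises. The blower replaces whatever heat the anesthetized rat lacks, so a flat trace conceals impaired regulation. That impairment outlasts the isoflurane. Unwarmed, even controls can therefore approach 34.5°C about 45 minutes after waking, then recover before rescanning. Stroke animals probably dip too, though direct evidence is lacking. Fever cannot be presumed to compensate, as this strain reaches only about 37–38°C after occlusion even when warmed.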